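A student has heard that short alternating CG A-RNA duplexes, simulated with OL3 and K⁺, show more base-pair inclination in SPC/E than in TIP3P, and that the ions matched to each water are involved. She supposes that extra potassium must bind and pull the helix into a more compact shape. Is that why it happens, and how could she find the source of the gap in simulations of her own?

Question 1: What happens when the matched setups are compared?

Answer: The SPC/E setup gives roughly 1–2° more inclination, and much of that comes from its ion parameters. Water also contributes, since TIP3P gives less inclination even without ions. The exact split is unsettled.

Question 2: Is extra binding the reason?

Answer: It may be. At equal ion numbers, the SPC/E setup holds about a third more K⁺ in direct contact, mostly at phosphates and in the major groove. However, contact counts in neutralized RNA can double with little change in inclination, so more binding does not prove her mechanism.

Question 3: What should she do?

Answer: She should simulate each water with each ion set, keeping box size and ion numbers equal, and average inclination without the outer two pairs at each end. Counting cations within about 3.5 and 6.3 Å of the RNA will show whether binding follows the ion set. She should credit the ions if inclination follows their parameters, water if it stays with the water model, and both if it falls between or the swaps disagree beyond noise.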